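Can a method manufacture the very thing it reports? Consider proteins treated with polysulfide. To detect added sulfur, we attach a bulky label and run a gel. A sample made entirely of linked pairs can then appear as single subunits, probably because labelling snaps the sulfur bridge between them.

Or consider sequencing the starts of RNAs. An enzyme copies each RNA and hops onto a tagging oligo when it reaches the end. Possibly it does the same at the free end of a primer, because the library can acquire primer-containing byproducts that pass for genuine tags.

The chemistries are unrelated, but each procedure delivers molecules that weren't there at the outset. Now try a third field.

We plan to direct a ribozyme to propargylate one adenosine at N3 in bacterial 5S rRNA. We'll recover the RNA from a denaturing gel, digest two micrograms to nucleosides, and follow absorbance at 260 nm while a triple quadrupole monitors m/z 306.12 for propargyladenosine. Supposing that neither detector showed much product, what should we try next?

Notice how much happens to a reactive molecule between its formation and its measurement. Any of those steps might convert it, leaving little of the form we're watching. Our alkylated base is like the fragile bridge or the exposed primer, and our workup is like the labelling or copying. We could end up redesigning a ribozyme that works.

In short RNAs, gel purification takes this adduct from +38 to +28 Da, probably by way of a ring-opened formamide at +56 that loses its formyl group. The product is easily overlooked at 260 nm, where it can lie beneath guanosine. For our longer RNA, that is a hypothesis to test. So rerun the digest in positive mode, adding m/z 296.13 for the deformylated product and 324.13 for the formamide, beside an unmodified control. Then click some undigested RNA with biotin azide and add streptavidin, since biotin alone barely shifts an RNA this long. If conversion explains the missing signal, we should find 296.13 and still get a gel shift.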